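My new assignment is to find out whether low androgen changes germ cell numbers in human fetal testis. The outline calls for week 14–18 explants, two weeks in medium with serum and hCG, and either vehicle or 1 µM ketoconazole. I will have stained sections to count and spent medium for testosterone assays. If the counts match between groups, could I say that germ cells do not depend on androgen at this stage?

Matching counts would tell me nothing about androgen unless testosterone actually fell, so I need to secure that first. Ketoconazole lowers it in serum-supported explants of this age without hCG. The outline puts hCG everywhere, and that can leave no clear suppression. The evidence for this is weak and labs report mixed outcomes, which means I need to see what happens in our hands.

I will ask for spare fragments from three fetuses at minimum and cross drug or vehicle with hCG or none, in replicate. Separate early and late testosterone measurements will show me whether controls keep going. For each medium, I will work out the percentage lost relative to the same fetus's vehicle fragments. If hCG makes that loss smaller and controls manage without it, it comes out. If the loss is just as clear with it, it stays.

Even without hCG, I expect only around a one-third drop, which might be too mild to affect germ cells. I will confirm suppression in the cultures I count, and I will not claim androgen independence from unchanged numbers.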